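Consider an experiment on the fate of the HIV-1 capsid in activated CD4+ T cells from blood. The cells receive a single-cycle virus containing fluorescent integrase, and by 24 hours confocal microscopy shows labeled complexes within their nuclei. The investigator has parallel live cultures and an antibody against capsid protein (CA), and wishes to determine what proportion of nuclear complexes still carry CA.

Nuclear capsids are shielded from antibodies by host CPSF6, so routine staining undercounts CA-positive complexes. Either PF74 or methanol overcomes this in HeLa-derived cells, but primary CD4+ and SupT1 cells need both.

At 22 hours, expose live cells to 15 µM PF74 for 2 hours at 37°C, with a DMSO control. Attach them to coated glass in the drug, fix in 4% formaldehyde for 15 minutes, wash, and extract with ice-cold methanol for 10 minutes. Wash in PBS, block and stain. Identify complexes in three dimensions by integrase, score CA above background, and normalize intensities to glass-bound virions in the identically stained control.

Every cell type, including macrophages, requires a pilot with neither, each and both treatments. This should also confirm marker survival, CPSF6 displacement and unchanged extranuclear CA.

PF74 can open capsids, uncover viral DNA and shift complexes out of speckles, so study those properties without it. Keep the pulse as short as remains effective, and check nuclear spot counts against DMSO, because whether the drug removes spots is disputed.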